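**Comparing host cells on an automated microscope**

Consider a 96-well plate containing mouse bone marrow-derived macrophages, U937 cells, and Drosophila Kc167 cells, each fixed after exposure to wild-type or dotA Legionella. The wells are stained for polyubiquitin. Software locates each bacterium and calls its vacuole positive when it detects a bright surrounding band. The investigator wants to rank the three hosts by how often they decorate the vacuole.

A ranking taken straight from the software could mistake poor visibility for poor recruitment. The antibody labels cytosolic polyubiquitin too, and an algorithm needs contrast just as the eye does. Secondary-only wells cannot reveal this background.

Begin with the intact-cell images. Where wild-type vacuoles are clearly distinguishable from the dotA negative control, accept the scoring. This is usual for the mouse macrophages and U937 cells, at about 55–80% positive. Experience with U937 masking varies between laboratories, however, and masking in Kc167 is unconfirmed, so inspect each host. At matched, unsaturated settings, a useful measure is:

contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation

Isolation is needed only when bright cytosol hides the positive control. In that event, gently disrupt fresh samples of every host in cold, isotonic, detergent-free buffer containing protease and deubiquitinase inhibitors. Remove nuclei, centrifuge the postnuclear supernatant onto coated glass, then fix and stain. Have the software find vacuoles by a membrane marker. Before ranking, verify that dotA remains negative and that the low-background host scores as it did intact.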